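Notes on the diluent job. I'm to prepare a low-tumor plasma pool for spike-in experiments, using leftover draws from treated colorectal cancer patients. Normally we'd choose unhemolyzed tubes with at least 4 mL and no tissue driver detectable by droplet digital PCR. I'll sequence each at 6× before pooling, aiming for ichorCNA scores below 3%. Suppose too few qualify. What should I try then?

I'd be declaring material clean from one missing marker, then verifying it against a cutoff I've never calibrated. A narrow test can overlook real contamination, while a method's own background can fail clean material.

So my rejects could be of two sorts. Some might reflect the plateau near 5% that ichorCNA shows in certain datasets, even at this depth. Others might contain substantial tumor DNA, which a negative driver result doesn't rule out. Loosening the cutoff blindly could spoil the pool.

I'll establish our floor first, using held-out healthy donors and patient draws with independently documented low burden. Candidates well above it stay out as plausibly tumor-rich, and I'll compare their profiles with tissue. Those on a plateau are unquantifiable. If our scores instead run to zero, as many labs' do, that won't prove absence either. I'll check the remaining candidates for several other tumor variants before combining them.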